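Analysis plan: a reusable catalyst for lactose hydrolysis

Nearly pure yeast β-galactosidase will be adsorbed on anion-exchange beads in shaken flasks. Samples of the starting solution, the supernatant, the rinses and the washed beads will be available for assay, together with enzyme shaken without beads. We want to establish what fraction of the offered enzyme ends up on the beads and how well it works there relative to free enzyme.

Binding will be assessed from both protein and activity, because activity can vanish from solution without being bound. For cation-tagged glycosyltransferases shaken fast with carboxylated cellulose at high loading, activity depletion gives roughly double the yield and half the effectiveness that protein depletion gives. Whether lactase on beads behaves similarly is not established, so we will check. The bead-free flask cannot settle this, since it misses any loss that requires beads.

1. We will determine total protein and activity at the start (P₀, A₀) and in the pooled supernatant and rinses (P₁, A₁). Buffer shaken with beads will be the protein blank, and flasks will be inspected for precipitate.
2. We will assay the washed beads under identical conditions for their total activity, A_obs.
3. We will compare a₀ = A₀/P₀ with a₁ = A₁/P₁, alongside the control.
4. We will calculate protein yield, (P₀ − P₁)/P₀, and activity yield, (A₀ − A₁)/A₀.

If specific activity holds steady, either yield will serve. If it drops, we will report both, call the activity yield apparent, and give effectiveness explicitly on a protein basis, as A_obs/[(P₀ − P₁) × a₀].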